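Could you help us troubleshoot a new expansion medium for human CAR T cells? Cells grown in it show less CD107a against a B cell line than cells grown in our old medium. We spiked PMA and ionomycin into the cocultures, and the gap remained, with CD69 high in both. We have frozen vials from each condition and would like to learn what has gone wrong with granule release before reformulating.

Test attachment first, because your drugs bypass receptor signalling while leaving target-driven secretion dependent on integrins.

For each medium, measure CD107a at 90 minutes with nothing, drugs, targets, and both. Calculate both minus drugs. If that difference alone falls, measure conjugation, adhesion to ICAM-1 and pulling on DNA tension probes. Turn to granules if contact is intact or a clear drugs-only response is diminished.

The evidence is largely from mouse cells and varies among labs, so compare LFA-1 blockade with an isotype in yours. Ineffective blockade leaves other integrins possible.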